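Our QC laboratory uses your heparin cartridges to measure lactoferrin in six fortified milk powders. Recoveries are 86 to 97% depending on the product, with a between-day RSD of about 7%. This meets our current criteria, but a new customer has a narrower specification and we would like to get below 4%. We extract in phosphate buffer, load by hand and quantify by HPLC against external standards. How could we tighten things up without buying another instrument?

I would start by controlling the loading flow and weighing the eluate, then carry your calibrants through the cartridges. Hand loading is the likeliest source of variation because binding depends on contact time. Below 4% is a realistic target, though it may take more than one change.

Load and elute at a timed 0.5 to 1 mL/min, using a syringe pump or vacuum manifold if you have one, and keep the bed wet. Collect into tared low-binding tubes and calculate the volume from the weight and buffer density, since 0.1 mL in 2 mL is already 5%. Mix the eluate well before filling vials. Fix the extraction time, temperature and pH too, and reconstitute at least 5 to 10 g of powder, because dry-blended lactoferrin can be unevenly distributed.

For calibration, freeze single-use aliquots of one stock and process them alongside the samples, which cancels losses common to that day's run. Matrix-matched calibrants are better if you can get unfortified base powder, allowing for its native lactoferrin. A fixed recovery factor for each product would reduce bias but leave the RSD unchanged.

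To see where the effort will pay, run one powder in triplicate on five days, injecting each eluate twice, with a frozen aliquot of one pooled eluate each day. Disagreement between injections points to the autosampler or integration. Scatter among preparations points to sampling, extraction or cartridge handling. If the pooled eluate shifts with the daily means, look at calibration, and if it holds steady while they move, look at buffers, analyst or cartridge lot.

For powders that stay below 90% recovery, try pooling two extractions, then pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 to aid release and capture. The benefit varies between labs and products, so check both spike recovery and RSD before switching.

If preparation scatter remains, report the mean of two independent preparations, which cuts that component by about 30%. For stubborn daily shifts, use standard addition on this customer's product or average across two days. Confirm the final procedure on all six powders, and tell the customer about any calibration or extraction change, since correcting for recovery could raise results by about 3 to 16%.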